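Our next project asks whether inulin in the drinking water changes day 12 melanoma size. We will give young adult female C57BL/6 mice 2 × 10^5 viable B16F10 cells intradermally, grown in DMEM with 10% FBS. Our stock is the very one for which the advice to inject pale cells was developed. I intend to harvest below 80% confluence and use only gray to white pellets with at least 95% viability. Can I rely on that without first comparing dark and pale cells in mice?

Yes. With that stock, medium, dose and route, gray to white cells give larger day 12 tumors than black cells, and sparse cultures pellet pale. You need no pilot. A comparison would be called for only if you wanted to use darkened cultures.

To stay on schedule, split first at 50–60% confluence and put 1.5 × 10^6 cells in 8 mL into each 10 cm dish. Expect to split about every day, never exceeding roughly 6 × 10^6 cells per dish, and use the cells 3–5 passages after thawing. Look at the pellet on every injection day. Should it be black, resist using it on the strength of good viability, because undersized tumors could distort your estimate of what inulin does. Try a fresh thaw first.

Pale cells still typically give tumors of 5–15 mm, so choose group sizes with that spread in mind. Keep tumors outside that range in the analysis, since size is your outcome. Proceed as you planned, injecting the inulin and plain water groups from the same pale suspension.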